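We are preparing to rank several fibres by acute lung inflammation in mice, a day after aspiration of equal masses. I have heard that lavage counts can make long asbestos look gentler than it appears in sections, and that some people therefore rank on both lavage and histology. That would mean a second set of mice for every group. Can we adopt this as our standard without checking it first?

Check before you double your animals. The effect is real: at 50 μg, long amosite damages the lung more than 14 μm silver nanowires but can yield fewer lavage granulocytes. Washing reaches only free airspace cells. Yet the readouts agree across number-matched nanowires of 3 to 14 μm, so your panel may not need both, and paired rankings are a sensible thing to try with no assurance of greater accuracy.

Run well-replicated groups, including vehicle and a long-fibre control, and report fibre numbers with the masses. Lavage one lung per mouse, noting recovery, and score the other blind. Stain both for neutrophils to look for cells that washing misses.

If the orders match, stay with lavage. If they differ, try identically dosed sets. Wash one three times with 800 μl of ice-cold sterile saline. Instil the other's unwashed lungs with 10% formalin, fix for 4 hours, embed in paraffin, and stain 4 μm sections of every lobe with haematoxylin and eosin. Show the rankings separately and leave contested pairs unranked.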